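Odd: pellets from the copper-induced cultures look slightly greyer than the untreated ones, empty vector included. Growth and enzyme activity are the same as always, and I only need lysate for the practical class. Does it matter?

It doesn't matter for your practical, so go ahead and make the lysate. Yeast grown with added copper often look a little grey or brownish, probably because some of the copper ends up as dark copper sulfide on or in the cells. The empty vector shows the same change, which points to the copper treatment rather than your protein, and normal growth and enzyme activity cover the two things you need.

Keep the copper concentration and induction time as they are. If you don't already wash the pellets, resuspend them once in cold water or lysis buffer and spin again to remove leftover medium and loosely bound copper. Some colour may remain, which is fine. Then lyse and clear as usual, with no need to add a chelator or change a buffer that already works.

For the class, pool the cleared lysate from your expressing cultures so that every group gets the same material, and store it as you normally do in single-use aliquots. Try one aliquot under the students' exact assay conditions beforehand, so you can choose a dilution that stays linear over their measuring time. The copper-treated empty vector lysate makes the best negative control, since it has been through the same treatment.

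If students will see the pellets, a line in the handout saying that copper can darken them will save some questions.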